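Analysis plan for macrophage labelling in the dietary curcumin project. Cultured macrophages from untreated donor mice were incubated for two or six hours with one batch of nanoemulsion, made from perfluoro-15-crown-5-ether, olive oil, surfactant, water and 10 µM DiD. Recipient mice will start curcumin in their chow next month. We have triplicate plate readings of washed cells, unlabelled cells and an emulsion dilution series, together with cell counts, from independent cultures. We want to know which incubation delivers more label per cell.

Brightness can misrepresent uptake when a drug shares droplets with the reporter. Curcumin loaded alongside DiD lowers its fluorescence despite their distant spectra, so such formulations need comparing with matched drug-free emulsions. Here the curcumin goes into the feed of future recipients and is absent from both the droplets and the measured cells. Both incubations also used the same batch. We will therefore keep DiD and use one ordinary standard curve.

1. Confirm that samples and standards were read at 644/665 nm with the same gain, volume and plate type, and that the stock was resuspended before pipetting. Exclude saturated readings.

2. Average the technical triplicates. Subtract the diluent blank from the standards, and subtract the signal of an equal number of unlabelled cells from each cell sample.

3. Plot the corrected standard signal against emulsion volume per well, and fit a line over the linear range. Dilute and reread any sample above that range.

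4. Convert each sample using emulsion equivalent = (corrected signal − intercept)/slope. Apply the same line to both incubation times.

5. Divide by the number of cells in the well. Report this as cell-associated label, since a plate reader cannot distinguish internalised droplets from those bound to the surface.

6. Within each independent culture, divide the six-hour value by the two-hour value. Calculate the mean log ratio and its 95% confidence interval, then transform both back to ratios. The culture is the unit of replication.

7. Adopt six hours if the interval lies wholly above 1. Otherwise, retain the shorter incubation and report the interval, so that readers can see how large a benefit remains plausible.

A higher signal per cell will be read as more label, with no drug correction or additional formulation required.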